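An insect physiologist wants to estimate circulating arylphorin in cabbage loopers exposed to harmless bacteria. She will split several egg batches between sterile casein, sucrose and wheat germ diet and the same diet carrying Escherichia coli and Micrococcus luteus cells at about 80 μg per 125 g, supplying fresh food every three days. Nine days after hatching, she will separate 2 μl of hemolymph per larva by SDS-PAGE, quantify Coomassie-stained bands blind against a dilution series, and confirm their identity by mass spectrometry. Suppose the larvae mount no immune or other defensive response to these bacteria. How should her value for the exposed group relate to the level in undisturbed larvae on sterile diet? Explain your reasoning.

Arylphorin is a storage protein that tracks nutrition and developmental stage, so bacteria could alter it simply by changing the food. However, 80 μg in 125 g is only 0.64 parts per million, against roughly 4 g of dietary protein.

Live cells could multiply between food changes. Even a thousandfold increase would give only 80 mg of bacteria, made from nutrients already present. Shifting larval development would probably require substantial spoilage. That is unlikely with replacement every three days, since most laboratory E. coli strains use sucrose and intact casein poorly, and M. luteus is a slow-growing aerobe. Larval mass and instar at sampling would reveal any delay.

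The stain could also saturate. At roughly 1 to 10 mg/ml arylphorin, 2 μl contains 2 to 20 μg, the upper end of which may exceed the linear range. The dilution series will expose this and show which samples need diluting.

With no defensive response, her value for the exposed group should be approximately the same as the level in undisturbed larvae of the same age on sterile diet, giving a ratio near one.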